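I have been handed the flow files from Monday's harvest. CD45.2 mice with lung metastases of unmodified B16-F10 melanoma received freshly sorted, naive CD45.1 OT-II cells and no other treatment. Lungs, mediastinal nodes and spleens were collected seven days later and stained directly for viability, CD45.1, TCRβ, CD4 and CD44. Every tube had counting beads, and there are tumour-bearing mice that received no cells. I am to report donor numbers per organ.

Can I use our normal template, which takes CD4-positive T cells first and finds donors among them? A week in a tumour-bearing lung makes me pause. Activated donors that keep meeting their antigen can yield a sizeable CD4-negative population by then, richer in granzymes and poorer at co-producing cytokines. In such an experiment I would have to count by congenic marker before looking at CD4.

So what could these cells recognise? OT-II is specific for an ovalbumin peptide. Unmodified B16-F10 makes no ovalbumin, and nobody immunised the mice. The cells also went in naive, so they have had no activating stimulus in the dish or in the animal. I have no reason to expect CD4 loss, and the normal template is right.

I will gate live singlets, then TCRβ-positive CD4-positive cells, then CD45.1, placing that last boundary with the mice that received nothing. Donors per tube equal donor events multiplied by beads added and divided by beads acquired. Dividing by the fraction of the organ stained gives the number I will report.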